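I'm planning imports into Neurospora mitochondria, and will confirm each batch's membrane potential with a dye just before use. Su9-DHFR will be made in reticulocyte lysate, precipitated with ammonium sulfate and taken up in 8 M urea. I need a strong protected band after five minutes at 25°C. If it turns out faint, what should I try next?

Most people would blame de-energised mitochondria, but your dye test covers that. I would look at the step meant to help, because a treatment that removes one obstacle can take something useful with it. Making rice leaves transparent for microscopy, for instance, can also dim the fluorescent proteins one hoped to see, possibly because they were inadequately fixed.

You are removing the obstacle of a folded passenger, and may be discarding the lysate proteins that deliver the precursor. A faint band would then tempt you to denature harder or abandon a good substrate.

Try skipping both precipitation and urea. Together they reduce Su9-DHFR import into yeast mitochondria, probably by stripping targeting factors, though Neurospora needs its own test. Split one translation, treat half, and add the other half's lysate undiluted to prewarmed mitochondria, matching the amount of original translation. Use your intended pulse, then digest with proteinase K. Include samples without membrane potential, since folded DHFR can resist digestion, and keep whichever preparation gives more protected mature signal.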